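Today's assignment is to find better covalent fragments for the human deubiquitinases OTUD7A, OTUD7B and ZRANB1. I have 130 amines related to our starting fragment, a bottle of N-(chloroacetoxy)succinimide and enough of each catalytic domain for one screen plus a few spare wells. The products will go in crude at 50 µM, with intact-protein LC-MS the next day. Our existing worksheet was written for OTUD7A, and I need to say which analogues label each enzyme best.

Normally I would destroy surplus ester with hydroxylamine, but its carryover can cost OTUD7B and ZRANB1 their MS signal, even though OTUD7A tolerates it. Our constructs may behave differently, so my spare wells go to full-length incubations of each with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures. Wherever hydroxylamine lowers absolute signal, I will skip it, provided the unquenched blank shows mostly unmodified enzyme. Reagent-only wells will track ester background, multiply labelling analogues are out, and hits must hold up after purification. Each enzyme and quench condition gets its own ranking.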